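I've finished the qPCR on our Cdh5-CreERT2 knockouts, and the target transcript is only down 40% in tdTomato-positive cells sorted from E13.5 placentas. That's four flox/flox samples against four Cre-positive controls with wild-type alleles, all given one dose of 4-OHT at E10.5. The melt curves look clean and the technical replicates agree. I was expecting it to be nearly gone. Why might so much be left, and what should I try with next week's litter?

My best bet is incomplete deletion. Rosa26 tdTomato reporters recombine much more readily than most floxed genes, so after one dose many red cells retain one or both alleles.

First check where your primers sit, though. If they're outside the floxed exons, you may be measuring a stable deleted transcript, so rerun your cDNA with a primer inside the deleted region. The other candidate is a mixed sort. An E10.5 pulse can also label blood cells and the trophoblast facing maternal blood, so red alone doesn't mean endothelial. That matters especially if trophoblast expresses your gene strongly and deletes it poorly. Test the same cDNA for Krt8 and Ptprc, with Pecam1 for endothelial enrichment.

For next week's litter, give your usual 4-OHT dose on both E10.5 and E11.5, typically 1 to 2 mg each day, with half as much progesterone to limit losses. Prepare it fresh, check that it has fully dissolved, and treat the controls identically. Sort live, single, tdTomato-positive, CD31-positive, CD45-negative, Ter119-negative cells, and split them for RNA and DNA.

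Genomic qPCR for the floxed exon against an undeleted region should settle it. If about 60% remains in a clean sort, recombination is limiting. If the exon is nearly gone, you're seeing lingering or truncated RNA, so check protein and collect a day later.

Should deletion stay poor, breed flox/null fetuses, which need only one recombination event per cell.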